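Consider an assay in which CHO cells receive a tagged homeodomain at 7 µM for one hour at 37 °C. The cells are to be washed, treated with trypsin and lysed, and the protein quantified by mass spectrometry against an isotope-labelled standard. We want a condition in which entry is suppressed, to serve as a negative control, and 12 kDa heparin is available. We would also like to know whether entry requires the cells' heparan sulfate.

Start with what the instrument counts. The recovered amount, S, is internal protein plus any surface protein that survives washing and trypsin. At heparin concentration h, define R(h) = S(h)/S(0), using equal cell numbers. A negative control needs R close to zero.

Picking one arbitrary dose assumes that heparin always lowers R. For at least one cationic protein at this concentration on CHO cells at 37 °C, it does not. Below 25 µg/mL of 12 kDa heparin, R rises as high as about five. Above 50 µg/mL it drops below one, approaching zero at 100 µg/mL. That protein needs heparan sulfate for most of its uptake, so failure to block cannot establish independence.

Could we calculate a safe dose? The rise occurs above roughly three proteins per chain, but another cationic peptide is strongly inhibited at an estimated twenty. Whether ratio or absolute concentration governs the switch remains open. It follows that R must be measured across doses.

1. Convert trial ratios into concentrations with h = P × M/n, where h is in µg/mL, P is protein in µM, M is heparin mass in kDa and n is proteins per chain. For n = 25, 8, 3 and 1, we get about 3.4, 10.5, 28 and 84 µg/mL.

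2. Run these, plus 0 and 100 µg/mL, in the assay medium at 37 °C. Add higher doses if R never falls below one.

3. Select a strongly inhibiting dose, beyond any rise.

4. Because lysis erases location, treat R above one as extra entry only after confirming it, for example by confocal imaging of fluorescent protein with the surface signal quenched.

5. Because R describes the effect of a soluble additive, test the cells' own heparan sulfate separately. Without heparin, compare untreated cells with cells given heparinases I–III at 0.1 U/mL for 1 h at 37 °C.

We will take our negative control from step 3 and our answer about heparan sulfate from step 5.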